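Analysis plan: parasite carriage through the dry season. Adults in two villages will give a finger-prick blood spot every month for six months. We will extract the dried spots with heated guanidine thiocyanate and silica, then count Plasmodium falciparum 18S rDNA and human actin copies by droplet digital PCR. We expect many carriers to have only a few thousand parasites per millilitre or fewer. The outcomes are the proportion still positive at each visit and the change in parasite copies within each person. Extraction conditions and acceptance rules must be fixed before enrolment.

The usual plan would lyse overnight for maximum yield and accept every sample with plentiful actin. Its flaw is that overnight lysis in this buffer at 65 °C can reduce scarce parasite DNA thirtyfold or more while human DNA recovery rises. Droplets count only what reaches the eluate, so continuing carriers would appear to have cleared their infections. Dividing by actin would enlarge the error.

1. Spots will stay dry until a day when extraction can be completed.
2. The buffer will contain 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. We will neither omit the alcohol nor substitute guanidine hydrochloride, since either can abolish detection.
3. **Lysis will last one hour at 65 °C with shaking, followed directly by binding, washing and elution.** Start and finish times will be logged.
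4. Every batch will contain a blank and a 50 µL spot at 2,000 parasites/mL. We will establish that spot's expected count from our own eluates.
5. Copies per microlitre of reaction will be calculated as −ln(fraction of negative droplets) divided by droplet volume in microlitres, then scaled to the blood volume extracted.
6. Negatives from a batch whose parasite control fails will be coded as missing and re-extracted, regardless of actin. A positive blank will trigger a contamination check and a repeat.
7. Any amendment will be tested beside the one-hour procedure on at least three low-density spots, with duplicate reactions. Relative recovery will be new parasite copies divided by reference parasite copies, at equal volumes.

Support for these conditions is limited to one laboratory's work with cultured parasites, and the mechanism and onset of the loss are unknown. Before the main collection, we will therefore confirm recovery on known positive field spots using our droplet assay.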